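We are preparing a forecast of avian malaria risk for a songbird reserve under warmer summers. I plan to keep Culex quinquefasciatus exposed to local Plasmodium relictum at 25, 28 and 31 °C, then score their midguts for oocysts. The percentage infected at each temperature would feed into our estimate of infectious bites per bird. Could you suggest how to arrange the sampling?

A midgut-only forecast could count bites from mosquitoes that never become infectious. In a laboratory Anopheles gambiae–Plasmodium falciparum pairing, nearly all oocyst-positive survivors develop gland sporozoites at moderate temperatures, against about one in seven at constant 30 °C. That is grounds for checking your Culex.

Split one feed across your temperatures. Per group, examine about 50 midguts before oocysts burst and 50 gland sets on each of two late days, extending if prevalence rises. Divide plateau gland prevalence by oocyst prevalence. Wherever that ratio falls well below one, forecast from the glands.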